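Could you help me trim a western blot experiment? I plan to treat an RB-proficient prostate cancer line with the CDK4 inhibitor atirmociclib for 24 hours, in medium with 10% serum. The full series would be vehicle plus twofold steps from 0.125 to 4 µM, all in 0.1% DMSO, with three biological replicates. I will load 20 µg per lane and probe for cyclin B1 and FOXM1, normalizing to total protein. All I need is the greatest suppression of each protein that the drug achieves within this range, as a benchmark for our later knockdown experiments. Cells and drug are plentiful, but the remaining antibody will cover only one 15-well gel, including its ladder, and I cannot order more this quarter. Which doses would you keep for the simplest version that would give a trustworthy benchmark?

The smallest design would be vehicle and 4 µM in triplicate. It works if suppression rises to a plateau, as expected when CDK4 inhibition keeps RB active and shuts down the cell-cycle genes.

Several possible objections fall away. The cells are RB-proficient, DMSO is constant, and serum should keep the controls cycling. Total protein normalization avoids a housekeeping protein that changes with arrest. Twenty-four hours may not give the deepest possible depletion, but it is the chosen benchmark time.

The remaining assumption is that the highest dose suppresses most. Kinase inhibitors lose selectivity as concentration rises, and cyclin B1 and FOXM1 both depend strongly on cell-cycle position. If an additional activity at micromolar doses slowed cells in S or G2, where these proteins are abundant, their levels could rebound above those seen with a clean G1 arrest. This is an inferred risk for atirmociclib in this line, but nothing stated excludes it. A top-dose-only blot would conceal it, and no antibody would remain for a repeat.

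Intermediate doses cost little, since the gel and antibody are being used anyway. The full series needs 7 × 3 = 21 sample lanes and will not fit, while dropping replicates would make the lowest band hard to distinguish from noise. Four conditions need 4 × 3 = 12 lanes, plus the ladder.

The best choice is vehicle, 0.25, 1 and 4 µM, each in biological triplicate. For each protein, take the greatest suppression that is consistent across replicates, averaging doses that form an indistinguishable plateau. Strong suppression by 1 µM is likely, with less certainty that 4 µM will match or exceed it. Use the two spare wells for half and quarter loads of vehicle lysate to check that the signal is proportional.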